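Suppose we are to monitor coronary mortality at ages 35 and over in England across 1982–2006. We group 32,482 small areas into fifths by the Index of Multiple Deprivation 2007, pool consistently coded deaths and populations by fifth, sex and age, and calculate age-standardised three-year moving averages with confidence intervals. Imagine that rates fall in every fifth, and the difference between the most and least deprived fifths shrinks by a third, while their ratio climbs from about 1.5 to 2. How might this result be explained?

The ranking dates from 2007, yet is applied back to 1982. Areas that changed position would blur the early contrast, making the ratio appear to grow as the classification became more accurate. Could that produce this rise? With a roughly linear gradient, disguising a true ratio of 2 as 1.5 would require losing about 40% of the gap between the extreme fifths. That demands extensive reshuffling, whereas England's geography of deprivation is very persistent, and most areas that move shift only to a neighbouring fifth. With about 6,500 areas in each group, pockets of gentrification carry little weight. The fixed ranking is unlikely to explain the trend.

The explanation is that mortality fell further in absolute terms in deprived areas, but faster in proportional terms in affluent ones. For illustration, let the initial rates be 600 and 400 per 100,000, falling to about 267 and 133. The difference shrinks from 200 to about 133, while the ratio rises from 1.5 to 2. The most deprived fifth has shed 333 deaths per 100,000, or 56% of its rate, and the least deprived has shed 267, or 67%.

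Earlier declines in smoking or quicker uptake of prevention and treatment in affluent areas could contribute, although death rates alone cannot separate these causes. Every fifth benefited, absolute inequality narrowed and relative inequality widened, so both measures should be reported.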